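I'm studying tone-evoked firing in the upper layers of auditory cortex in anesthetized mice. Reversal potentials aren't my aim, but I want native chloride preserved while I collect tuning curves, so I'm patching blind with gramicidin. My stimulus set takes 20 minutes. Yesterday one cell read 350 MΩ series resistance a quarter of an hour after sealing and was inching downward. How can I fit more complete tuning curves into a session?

The natural move is to give such a cell up to an hour, as in slices. That can waste enough time for two stimulus sets. Instead, mix gramicidin at 80 μg/mL into warm internal solution just before patching. Expect workable access within about 10 minutes of the seal. Anything still over 100 MΩ then reportedly won't become workable, so take a new pipette and find another neuron, even if the reading is inching down.

Support for this deadline is informal, so chart resistance over time on your next attempts. If most miss it, remix before waiting longer.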